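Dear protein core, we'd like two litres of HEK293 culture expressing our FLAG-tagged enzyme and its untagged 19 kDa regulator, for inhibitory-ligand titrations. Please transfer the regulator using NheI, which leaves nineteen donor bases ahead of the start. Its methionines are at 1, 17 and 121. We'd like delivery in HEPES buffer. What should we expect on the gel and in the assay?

Thanks for the details. This transfer brings extra sequence in front of a gene with a nearby alternative start. That arrangement can give mostly truncated protein, probably by shifting initiation, and capture through a partner needn't exclude it. The evidence is thin, so we can't say whether yours will be affected.

If it is, expect a convincing band near 17 kDa and normal assembly, but possibly little inhibition, which you could mistake for the enzyme's real behaviour.

We recommend dropping the donor bases as a matter of routine. We'll amplify with a minimal Kozak primer, retain residue two, and build a control starting at methionine 17. On a gel resolving 1–2 kDa, your regulator should form one band above that control. Please titrate both complexes and the enzyme alone, and if their curves coincide, ask us to confirm the N-terminus before you report absent regulation.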